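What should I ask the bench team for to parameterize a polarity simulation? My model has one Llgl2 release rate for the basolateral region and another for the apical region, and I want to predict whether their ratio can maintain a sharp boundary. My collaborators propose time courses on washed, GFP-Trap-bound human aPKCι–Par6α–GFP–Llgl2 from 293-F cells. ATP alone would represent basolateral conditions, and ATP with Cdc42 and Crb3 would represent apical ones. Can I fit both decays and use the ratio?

Ask them to preload the complex with Mg-ADP before you fit anything. Straight after washing, it gives up about 80% of its aPKC–Par6 to ATP alone in a few minutes. Your supposedly quiet basolateral condition would already be fast, the ratio would show little regulation, and the simulation could fail to form a boundary because of how the protein was prepared.

Here is the request I would send.

1. Divide one lot of beads at 16 °C in buffer containing 10 mM MgCl2. Preincubate one portion with 10 µM ADP and mock-treat the other.
2. Challenge each with 100 µM ATP, with and without a mix of 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM Crb3 C-terminal peptide. Avoid AMP-PNP, which doesn't release the complex.
3. Blot the bead fraction at 2.5 and 15 minutes.
4. If untreated complex already survives ATP and dissociates with regulators, proceed without loading. If release is rapid even after ADP, try a range of ADP concentrations or loading times. If ADP blocks most release and the regulators reinstate it, load all subsequent samples.
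5. Collect the full time courses. With loading, expect only slight loss in ATP alone and essentially complete loss in about 15 minutes with regulators.

Be careful about which arrow in your model receives these numbers. The favored explanation is that isolated complex mostly lacks bound nucleotide, so ATP avoids a slow ADP release step that the regulators accelerate. However, free ADP might instead be competing with ATP while the regulators loosen Par6 from Lgl. These curves can't choose between the two, so neither gives you an ADP off-rate.

Nor can you assume the same behavior at body temperature, on membranes or with millimolar ATP. Enter the fitted values as apparent dissociation rates under the assay conditions, and vary their ratio widely in the simulation before trusting the predicted boundary.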